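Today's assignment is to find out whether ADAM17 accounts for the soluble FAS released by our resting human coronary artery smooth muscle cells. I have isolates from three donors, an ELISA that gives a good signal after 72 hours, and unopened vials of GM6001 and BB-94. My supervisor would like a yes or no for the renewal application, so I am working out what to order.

The vials cannot give me a no. Even at high doses, renewed daily, these drugs can leave slow FAS release largely intact when it depends on ADAM17. Nobody knows why, and the evidence is limited. The deciding experiment must be stable knockdown, since siRNA might fade.

I need two independent lentiviral ADAM17 shRNAs, plus non-targeting, empty-vector and untransduced controls. After transduction I will allow 48 hours each for expression, puromycin selection and recovery. Then I will condition fresh medium for 72 hours, blotting for ADAM17 at both ends. With FAS normalized to cell number, fractional reduction is 1 − (knockdown ÷ non-targeting control). I want at least three biological replicates and two isolates.

I also need adenoviruses for TIMP-1, TIMP-2 and TIMP-3, and an empty control. Inhibition by TIMP-3 alone would support ADAM17. TIMP-3 can kill these cells, so I must titrate it and measure caspase-3 activity.

A fall with both shRNAs means yes. A no requires strong depletion and unchanged release, with a confidence interval excluding a meaningful fall.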